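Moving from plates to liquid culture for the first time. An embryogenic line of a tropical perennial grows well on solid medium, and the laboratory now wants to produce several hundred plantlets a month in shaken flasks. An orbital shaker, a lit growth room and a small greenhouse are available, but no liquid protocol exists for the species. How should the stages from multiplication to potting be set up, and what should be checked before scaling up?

Use liquid for multiplication first, and keep maturation and germination on solid medium until you have tested them in flasks, because submerged embryos often turn glassy and convert poorly. A few flasks should supply several hundred plants a month. Treat these settings as starting points, and keep the line on plates as insurance.

Start with your current multiplication medium without gel. Put about 0.5 g of friable embryogenic tissue into 20 to 25 mL in a 125 mL flask, at 100 to 110 rpm and 25 to 27°C in darkness or dim light. Refresh the medium weekly and avoid diluting too soon, since sparse cultures often stall. Measure settled cell volume and split before growth levels off, usually every two weeks. If tissue browns, change the medium more often.

For embryo development, sieve out clusters of roughly 0.25 to 1 mm, rinse away the auxin and spread them thinly on filter paper over your usual development medium, or a hormone-free version. The paper lets you transfer a whole plate at once. Allow four to eight weeks, trying 5 to 6% sucrose or 1 to 10 µM abscisic acid if embryos stay translucent. Germinate opaque ones in vented tubs on half-strength MS with 2% sucrose under a 16-hour day.

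To test conversion in liquid, shake about 50 mg of torpedo to cotyledonary embryos in 50 mL of hormone-free medium per 250 mL flask for a month in the light, changing the medium halfway. Compare 3% sucrose with 3% glucose in at least three flasks each, since the best sugar for multiplication may give weak roots. In black pepper, glucose gives thicker taproots and better survival, but some species prefer sucrose or maltose. Judge by root quality, glassiness and survival after potting.

Pot plantlets with true leaves and active roots into equal parts peat and perlite. Keep them covered under 50 to 70% shade, opening gradually over three to four weeks.

Before scaling up, take three separate batches through to eight weeks in the greenhouse alongside plate-grown controls. Check that suspensions retain small, densely cytoplasmic cells, streak them on nutrient agar at each split, and never pool flasks. Size production from established plants per flask: at 50% conversion and 75% survival, 300 plants need 800 embryos a month. Watch for off-types, and restart suspensions about every six months, or sooner if conversion falls. If the line will not tolerate shaking, temporary immersion is the best alternative, although plates alone can meet this target.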